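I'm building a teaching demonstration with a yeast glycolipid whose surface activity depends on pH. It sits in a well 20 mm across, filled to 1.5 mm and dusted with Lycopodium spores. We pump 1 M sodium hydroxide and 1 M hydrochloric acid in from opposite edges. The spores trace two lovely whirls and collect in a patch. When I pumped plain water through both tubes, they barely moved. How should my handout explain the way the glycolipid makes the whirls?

**Accepted answer:** Check that it does make them. Your water run removed the density differences along with the pH switch, so it cannot tell you which mattered.

Buoyant speed is roughly Δρgh³/(48μL), using density difference, gravity, depth, viscosity and width. Your feeds differ by about 25 kg/m³, which allows nearly 1 mm/s before dilution. That is plenty for visible whirls.

The run you need has the real acid and base, the same depth and pump settings, and no glycolipid. Average the tracer velocities over about two minutes, then separately note whether a patch forms. If the whirls remain and the patch vanishes, tell students that the feeds stir the liquid and the glycolipid gathers the spores. If the whirls also slow down, it may supply part of the motion.

Describe buoyancy as a possibility for now, since reaction heat and salt gradients are still present. To check, bring the bath and both feeds to the same density with an additive that has little surface activity. Buoyant whirls should fade.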